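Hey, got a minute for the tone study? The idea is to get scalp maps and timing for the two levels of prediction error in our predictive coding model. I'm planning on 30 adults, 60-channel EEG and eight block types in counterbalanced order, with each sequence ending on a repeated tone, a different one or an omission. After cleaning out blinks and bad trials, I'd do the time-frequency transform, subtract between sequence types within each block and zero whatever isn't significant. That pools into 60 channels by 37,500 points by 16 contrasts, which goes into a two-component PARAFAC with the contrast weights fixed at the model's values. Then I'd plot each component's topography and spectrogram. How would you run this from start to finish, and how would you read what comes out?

Think of what your listener experiences. Each block begins with expectations left over from the last, so the earliest trials won't reflect your model's probabilities. That should be a small share, and counterbalancing plus dropping the initial learning trials handles it.

An omission also removes a sound, so that contrast contains a missing auditory response as well as surprise. This matters if your weights mainly distinguish ending types, but probability changes across eight blocks give you leverage to separate the two.

Fixing the weights will return two components whatever the brain does. For estimating your model's signals, that is legitimate, much like regression, provided the two weight vectors aren't nearly proportional. It just doesn't independently establish two levels.

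I'd check those vectors first, then clean, transform, baseline, contrast and mask as planned. Fit from several starting points, inspect residuals by ending type, and compare with unconstrained fits of one to three components. Repeat without the mask, since thresholding trims weak onsets, and with ending-type means removed from both data and weights. If the patterns hold, read each topography and spectrogram as where on the scalp, when and at what frequency power scales with that modelled error, with timing limited by your wavelet width.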